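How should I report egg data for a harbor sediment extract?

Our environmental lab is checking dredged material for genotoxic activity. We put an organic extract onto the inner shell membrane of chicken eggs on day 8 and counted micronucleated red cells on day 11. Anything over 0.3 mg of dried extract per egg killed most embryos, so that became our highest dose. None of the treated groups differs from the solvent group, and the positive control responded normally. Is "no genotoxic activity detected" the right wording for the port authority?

Hold that wording for now. When strong toxicity sets in below 1 mg/egg, day-8 embryos can die at doses too small to induce micronuclei. Benzo[a]pyrene, a common sediment contaminant, behaves this way. Treatment on day 9 can permit about two to ten times the dose, which may be enough to reveal the activity.

1. Establish a new dose range using a single application on day 9. Extend it past ten times your old limit, so above 3 mg/egg, if the extract dissolves. The top dose is set by solubility, a ceiling of 100 mg/egg or the need for at least 40% viability. This is the crucial step, because repeating your present doses a day later wastes any added tolerance.
2. Treat on day 9 with at least three doses up to that maximum, plus solvent and positive controls. Allow as many as 18 eggs for toxic doses.
3. Take blood on day 11. Score 1,000 erythrocytes per egg in six viable eggs per group.
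4. Convert each egg's count x to √x + √(x+1), then average within groups.
5. Check validity on that scale. The solvent mean must be no higher than its historical mean plus two standard deviations. The positive control must be no lower than its own historical mean minus two standard deviations.
6. Flag any mean above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test (P < 0.05).
7. Before declaring a positive, confirm that the increase lies outside the historical range and is dose-dependent or reproducible.

Don't swap in applications on days 8, 9 and 10. They may deliver more in total, but have not been shown to detect more.

The day-9 approach rests on a small evidence base, and why tolerance improves is unknown. Compare your two survival curves to see whether it holds for this mixture, and continue starting new extracts on day 8.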